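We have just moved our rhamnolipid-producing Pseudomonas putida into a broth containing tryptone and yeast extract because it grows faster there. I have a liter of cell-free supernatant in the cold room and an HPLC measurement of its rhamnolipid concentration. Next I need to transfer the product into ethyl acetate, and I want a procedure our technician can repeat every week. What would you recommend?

The customary procedure is to acidify hard and assume that everything enters the solvent, but that overlooks the interphase. This layer between the liquids can apparently hold much of your product while the water tests nearly empty. Too much acid encourages it, as do too little acid and the peptides in your new broth.

Have your technician select the pH by recovery. About 3 suits minimal medium, on slender evidence, and your optimum may differ.

Adjust triplicate 20 mL portions to pH 2, 3, 4 and 5 with HCl, undoing overshoots with NaOH. Shake each with 4 mL of ethyl acetate for 30 minutes at about 250 rpm and room temperature. After centrifuging, grade and keep the interphases, then measure the volume and HPLC concentration of both liquids.

Recovery equals organic concentration times organic volume, divided by the rhamnolipid mass originally in that portion. Write the pH giving the highest recovery and least interphase into your procedure as an exact target.

In rich broth, no pH may give a clean separation. If so, return to minimal medium and start at pH 3.0.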